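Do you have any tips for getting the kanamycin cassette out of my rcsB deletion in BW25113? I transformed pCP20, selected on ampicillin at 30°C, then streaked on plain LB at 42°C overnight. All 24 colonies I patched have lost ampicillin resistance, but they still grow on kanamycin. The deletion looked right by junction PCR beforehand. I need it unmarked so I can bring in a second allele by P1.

With 0 of 24, my best bet is that FLP isn't acting, since your protocol normally works. Losing ampicillin resistance only shows that the plasmid has gone.

1. The plasmid may be wrong or defective. Patch your 30°C transformants on chloramphenicol at 30°C. pCP20 confers resistance, whereas pKD46, which is also ampicillin resistant and temperature sensitive, does not. If they fail, get fresh pCP20 and propagate it at 30°C.
2. Excision may be incomplete, leaving mixed colonies that grow on kanamycin. Grow several transformants in LB with ampicillin at 30°C, dilute 1:100 into plain LB, and shake at 42°C for 4 to 6 hours. Streak for singles and patch about 50.
3. An FRT site may be missing or damaged, which junction PCR can miss. Confirm that the cassette came from pKD4, pKD13 or Keio, and sequence both ends.

To tell these apart, run PCR with primers flanking rcsB on a few existing colonies. A short scar band alongside the cassette band means partial excision, so restreak. Scar alone suggests a second kanamycin cassette elsewhere. If you see only cassette, repeat with a Keio strain alongside: if only that one flips, suspect your FRT sites.

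If necessary, transduce the Keio rcsB allele into clean BW25113 and flip that, or bring in your second allele with a chloramphenicol marker.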